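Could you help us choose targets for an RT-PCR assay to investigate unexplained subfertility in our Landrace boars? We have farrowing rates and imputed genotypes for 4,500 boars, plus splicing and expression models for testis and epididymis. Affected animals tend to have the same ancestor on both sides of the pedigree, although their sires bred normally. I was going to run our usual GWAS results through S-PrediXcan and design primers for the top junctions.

Hold the primer order until you have checked inheritance. Those pedigrees suggest recessive loci, whose junctions could rank poorly because an additive GWAS expects carriers to be partly affected.

First, run mixed models with a genomic relationship matrix under 0/1/2, 1/0/0 and 0/0/1 coding, listing reference homozygotes first. Minor alleles and tested homozygotes should exceed about 0.5%. Merge the two recessive scans by taking the smaller P per variant, multiplying 1/0/0 effects by −1.

Next comes the decisive change. Wherever recessive peaks are stronger, supply that merged file, including nonsignificant variants, to S-PrediXcan and coloc.abf. Your dosage models still work approximately, because the haplotype that changes splicing stepwise can be the one that lowers fertility in double dose.

Choose junctions that survive Bonferroni correction and colocalize with PP.H4 above 0.8. Failure in one tissue does not disqualify them. Null calibration has not been established, so check for inflation between peaks. Then condition on the best shared variant, and plot junction usage by genotype to learn which direction your assay should detect.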